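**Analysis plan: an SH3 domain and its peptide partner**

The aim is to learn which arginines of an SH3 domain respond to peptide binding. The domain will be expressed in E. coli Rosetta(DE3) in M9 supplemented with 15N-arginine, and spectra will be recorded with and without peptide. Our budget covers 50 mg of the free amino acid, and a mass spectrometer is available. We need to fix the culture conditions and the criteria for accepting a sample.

**Basis.** Incorporation of added arginine is not proportional to dose when BL21(DE3) makes ubiquitin in M9. It is low up to about 40 mg/L and high at 80–120 mg/L, so thinly spread label buys weak signals. We will watch for the same behavior, although it is not established for our strain or protein and reports from different labs are mixed.

**Cause.** Cells may divert arginine into pathways such as polyamine synthesis. Alternatively, growth may exhaust a small dose early, leaving unlabeled arginine made by the cells. Neither account is established, and the choice between them does not alter our plan, since a higher dose helps under both.

**Pilot.** Duplicate 10 mL cultures will receive 0, 40, 80 or 120 mg/L under production conditions. We will measure labeled fractions in arginine-containing peptides by mass spectrometry, referenced to the zero dose. This will identify the dose required without revealing the mechanism.

**Decision.** We will require most arginine to be labeled before recording binding spectra. Production will default to 450 mL at 100 mg/L, with any change of dose based on the pilot.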